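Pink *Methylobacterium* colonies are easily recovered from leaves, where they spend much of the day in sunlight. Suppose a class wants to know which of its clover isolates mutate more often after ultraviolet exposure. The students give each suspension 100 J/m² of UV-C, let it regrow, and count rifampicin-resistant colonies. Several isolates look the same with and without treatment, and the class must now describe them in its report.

These isolates should be entered as "inconclusive; lower doses not tested". A mutant is counted only if it survives, and a heavily killed suspension can regrow to normal density. Induction of severalfold to tens of fold can therefore go unseen, however many replicates are run. Nothing follows about the error-prone polymerase Pol V, since even bacteria with several Pol V operons can be UV-sensitive.

The remedy is to lower the dose. Divide independent mid-exponential cultures among 0, 2, 5, 10, 20 and 100 J/m², holding medium, density and depth constant. Include controls with and without Pol V. Measure survival in the suspensions at once, regrow in darkness, and divide resistant counts by viable counts.

Induction at each dose is the median irradiated frequency divided by the median unirradiated frequency. Assess it with a rank-based test corrected for multiple comparisons, and report it beside survival. Go lower if the smallest exposure responds most or still kills heavily.

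Support for this approach comes from only a few pseudomonads, so let the survival counts guide the range for *Methylobacterium*.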